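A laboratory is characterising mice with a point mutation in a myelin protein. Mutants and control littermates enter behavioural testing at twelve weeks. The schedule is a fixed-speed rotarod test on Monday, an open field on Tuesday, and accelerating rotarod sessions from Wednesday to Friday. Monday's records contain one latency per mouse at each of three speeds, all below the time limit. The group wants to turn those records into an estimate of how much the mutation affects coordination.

Begin with what produces a latency. At a given speed, write the mean for genotype g as

L(g) = C(g) + S(g, n),

where C is untrained performance and S is the time gained from n trials in earlier sessions. By definition, S(g, 0) = 0.

Subtracting mutants (m) from controls (c) gives the difference we can observe:

D = [C(c) − C(m)] − [S(m, n) − S(c, n)].

The first bracket is the deficit of interest. The second is the extra benefit that mutants have drawn from practice. Giving both groups the same n does not cancel it, because genotypes can gain different amounts from equal training. If impaired mice catch up, D approaches zero despite a real deficit. That is why a null in experienced mice calls for naive littermates or an unfamiliar challenge.

Now find n from the schedule. Accelerating sessions would count as training, but these begin on Wednesday and cannot affect Monday's data. Monday is the first test, so n = 0, both S terms vanish, and

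D = C(c) − C(m).

The usual comparison therefore estimates what the group wants. Carry it out as follows.

1. Plot latencies by speed and sex to check that pooling is reasonable.
2. If it is, average each animal's three latencies, so that each mouse contributes one value.
3. For each genotype, calculate the mean M, the standard deviation s and the number of mice N.
4. Estimate D as M(c) − M(m).
5. Calculate its standard error as SE = √[s(c)²/N(c) + s(m)²/N(m)].
6. Report D ± t × SE, where t is the 97.5th percentile of the t distribution with Welch's degrees of freedom.

An interval wholly above zero indicates impaired performance. A narrow interval around zero supports preserved coordination on this test, with no qualification about earlier training.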